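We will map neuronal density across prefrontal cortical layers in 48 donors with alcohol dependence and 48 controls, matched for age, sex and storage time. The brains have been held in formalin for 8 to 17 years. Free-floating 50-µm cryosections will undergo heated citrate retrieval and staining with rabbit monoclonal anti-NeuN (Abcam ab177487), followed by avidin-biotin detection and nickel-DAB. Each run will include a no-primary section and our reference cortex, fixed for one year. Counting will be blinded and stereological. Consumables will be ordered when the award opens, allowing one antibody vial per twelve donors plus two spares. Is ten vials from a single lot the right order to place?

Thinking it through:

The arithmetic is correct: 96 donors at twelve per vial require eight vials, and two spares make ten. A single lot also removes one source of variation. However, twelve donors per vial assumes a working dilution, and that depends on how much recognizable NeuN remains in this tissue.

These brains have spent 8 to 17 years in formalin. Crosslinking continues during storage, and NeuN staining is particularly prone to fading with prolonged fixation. Need that loss be equal for every antibody? Clones can bind different parts of the protein, so success in the one-year reference says little about how this one performs after a decade.

That argues for comparing antibodies, but the choice between them rests on limited experimental evidence rather than deduction. Rabbit ab177487 works at one year and reveals almost no neurons after five or more, whereas mouse monoclonal Abcam ab104224 still stains cortex at twenty, somewhat more faintly. Laboratories have had mixed results, so this needs confirming locally.

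The first order should therefore be one vial of each, plus biotinylated anti-mouse secondary. Stain the 17-year blocks and the reference with both after heated citrate, starting ab104224 at 1:5,000, and use adjacent cresyl violet sections to confirm that neurons are present.

If both stain the reference but only the mouse antibody stains old cortex, as expected, the study should switch to ab104224. If both label every layer in old cortex, this collection has escaped the problem and either will serve. If both fail only in old cortex, another clone should be tried, since that is no evidence of neuronal loss. A blank reference points to the procedure or reagents.

Ten vials of ab177487 is probably the wrong purchase, and the single-lot order should wait for this comparison.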